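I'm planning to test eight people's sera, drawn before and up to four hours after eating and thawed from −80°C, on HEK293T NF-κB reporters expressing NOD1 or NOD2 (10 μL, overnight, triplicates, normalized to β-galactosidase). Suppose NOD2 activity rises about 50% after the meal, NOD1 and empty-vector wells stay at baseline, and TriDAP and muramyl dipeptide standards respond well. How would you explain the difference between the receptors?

NOD reporters were established with purified ligands, and they rely on those ligands surviving, reaching the cytosol and arriving without other NF-κB stimuli. Stored serum should meet the first requirement as far as freezing is concerned. Muropeptides are small molecules with no fold to lose, and thawing from −80°C has no plausible way to eliminate NOD1 ligands while sparing NOD2 ligands in the same tube.

Unlike a standard, serum also contains cytokines, lipids and hormones that change after eating. A general effect on NF-κB large enough to explain the rise should, however, appear in the NOD1 and empty-vector wells too, and it does not.

Serum could also alter ligand processing or uptake. Its amidase, PGLYRP2, separates stem peptides from muramic acid, but NOD1 recognises the free peptide whereas NOD2 needs the attached sugar, so this would tend to favour the opposite pattern. The standards show that both reporters work, although a low-dose titration in serum would be needed to compare their detection limits.

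The likeliest explanation is that eating raises circulating NOD2 agonists, plausibly muramyl dipeptide-like fragments from gut bacteria or food, while NOD1 agonists stay unchanged or below detection. This fits the receptors' specificities. The NOD2 motif occurs in nearly all peptidoglycan, whereas human NOD1 prefers stems ending in meso-diaminopimelic acid, which come from a narrower range of bacteria, mainly Gram-negatives, and require appropriate trimming. The result shows a selective rise in NOD2-stimulating activity, without establishing that NOD1 ligands are absent or that ligand concentration rose by 50%.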